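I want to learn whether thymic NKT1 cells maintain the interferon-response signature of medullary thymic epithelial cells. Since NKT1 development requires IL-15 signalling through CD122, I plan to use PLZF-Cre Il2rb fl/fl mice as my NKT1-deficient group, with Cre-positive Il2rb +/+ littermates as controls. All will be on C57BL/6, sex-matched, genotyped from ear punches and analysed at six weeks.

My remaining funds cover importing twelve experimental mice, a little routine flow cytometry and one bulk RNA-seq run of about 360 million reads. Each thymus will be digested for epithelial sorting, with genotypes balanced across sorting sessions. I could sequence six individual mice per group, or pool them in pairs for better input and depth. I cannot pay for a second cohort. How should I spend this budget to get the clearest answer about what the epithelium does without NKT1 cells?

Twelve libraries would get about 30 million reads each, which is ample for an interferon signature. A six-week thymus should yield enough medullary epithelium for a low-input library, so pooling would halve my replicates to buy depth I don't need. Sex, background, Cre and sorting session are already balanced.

What I have not established is that the groups will differ in NKT1 cells at all. I have inferred that from a promoter being active, but what matters is when the receptor disappears. Cre needs time to remove both copies of Il2rb, some cells may escape, and CD122 made before excision can keep signalling afterwards. Mature NKT1 cells also stay in the thymus for a long time, so even a reduced supply could build a substantial population by six weeks. There is a serious risk that my deficient group would not be deficient.

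With no second cohort, I need that answer before buying the first. I will ask the breeder to send thymi from two or three surplus mice of each genotype, and use my flow allowance to count tetramer-positive, T-bet-positive cells per thymus and measure their surface CD122. If a substantial NKT1 population remains, I will drop this cross for a line already shown to lack those cells. Only with depletion established will I import twelve mice and make one library from each.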